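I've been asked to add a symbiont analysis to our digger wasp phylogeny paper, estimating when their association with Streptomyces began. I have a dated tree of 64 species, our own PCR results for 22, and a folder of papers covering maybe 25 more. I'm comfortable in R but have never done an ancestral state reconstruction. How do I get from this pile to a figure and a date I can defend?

Start with a spreadsheet scoring all 64 species as present, absent or unknown, with source, method and number of females tested. Untested species stay unknown, as do weak negatives. Require sequence or antennal microscopy for confident positives, since environmental Streptomyces are common.

In phytools, compare equal-rates, unequal-rates and irreversible models with fitMk and AIC. Supply states as a probability matrix, giving unknowns 0.5 for each. Run make.simmap for 1,000 histories, setting the root prior explicitly, and extract the number and ages of gains. If possible, spread these across 100 posterior trees to include dating uncertainty.

Plot the dated tree with tip states, unknowns in grey, and probability pies at nodes. Report the origin as an interval between the symbiotic clade's crown and stem ages, with their credible intervals, because the data cannot locate a gain along a branch. Then repeat with only your own results, another root prior and the competing models. Convincing negatives in the sister group matter most, so spend any extra PCR there.

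Compare your answer with Kaltenpoth and colleagues' 2014 PNAS paper, which placed the beewolf association at roughly 68–110 million years ago. Before scoring anything, reconcile older species names with your tip labels, or you will silently lose records.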